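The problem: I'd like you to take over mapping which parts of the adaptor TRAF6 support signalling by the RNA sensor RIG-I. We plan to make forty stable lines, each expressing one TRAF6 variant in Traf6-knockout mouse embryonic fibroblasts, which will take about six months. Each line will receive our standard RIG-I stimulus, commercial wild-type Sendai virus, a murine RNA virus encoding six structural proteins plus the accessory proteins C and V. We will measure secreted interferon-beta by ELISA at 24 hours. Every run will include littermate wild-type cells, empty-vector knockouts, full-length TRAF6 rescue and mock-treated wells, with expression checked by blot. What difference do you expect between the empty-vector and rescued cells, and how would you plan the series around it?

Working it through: Mapping forty variants requires a wide gap between empty-vector and rescued cells, so the question is whether this infection will produce one.

The inoculum delivers viral genomes and, depending on the stock, defective genomes that strongly activate RIG-I. Infected cells then make C and V, both known interferon antagonists, here acting in their natural host species. They could suppress induction in every line or blunt the contribution that TRAF6 would otherwise make. Complete silence seems unlikely for a stock already used as a standard stimulus, but a good response does not establish TRAF6 dependence.

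Activated RIG-I next engages MAVS. From established knowledge of this pathway, MAVS recruits TRAF2, TRAF3 and TRAF5 as well as TRAF6, so a strong stimulus can reach IRF3 and NF-kappaB by parallel routes. Interferon then accumulates for 24 hours, with feedback, allowing a slow starter to catch up. Any early defect may also permit more viral replication and hence more stimulating RNA.

The planned controls handle other explanations. Blots reveal failed expression, mock wells reveal spontaneous signalling from excess TRAF6, and rescue separates TRAF6 loss from incidental differences between fibroblast lines. None of them creates a gap, however, and running them only alongside the finished variants could reveal its absence six months late. Inactive variants would then look just like functional ones.

The expectation is therefore little or no difference with wild-type Sendai at 24 hours, with a partial reduction possible. Confidence is moderate, because the balance depends on the stock and the cells.

The series should wait for a pilot using only wild-type, empty-vector and full-length rescue cells. It should compare Sendai with transfected 5′-triphosphate double-stranded RNA, which activates RIG-I without C or V, across a few doses at about 8 and 24 hours. The forty lines should be built around whichever condition gives a reproducible, severalfold, rescuable deficit, most plausibly a submaximal RNA dose. If none does, they should not be made in this background.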